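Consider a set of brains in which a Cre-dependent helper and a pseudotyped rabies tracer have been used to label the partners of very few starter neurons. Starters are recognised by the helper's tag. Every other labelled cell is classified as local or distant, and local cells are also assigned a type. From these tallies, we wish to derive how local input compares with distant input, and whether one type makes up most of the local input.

Ask first how the tracer reached each counted cell. Some cells received it across a synapse. Others received the helper and, despite lacking Cre, made enough TVA to admit it directly. Their tag is too faint to stain, so the two kinds look alike. Split-ATG helpers still allow this, and proper pseudotyping cannot stop entry through a real receptor.

Let S be the transsynaptically labelled local cells and B the directly labelled ones. Excluding starters, the local tally is

L = S + B.

Leaky cells apparently lack enough glycoprotein for distant spread, so the distant tally D gains nothing. Consequently,

L/D = S/D + B/D.

The second term is the error in the obvious ratio. It is negligible when L dwarfs B, but with a single starter, B can equal S or account for all of L.

To isolate B, remove the starters by omitting Cre. Prepare several controls with the same batches, doses, coordinates and sampling. Give them the same survival time, because labelling accumulates and an earlier endpoint would underestimate B. Verify that they lack distant cells, and compare their local spread with that in experimental brains. Averaging then gives

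Corrected ratio = (mean L − mean B)/mean D.

Both groups are samples, so bootstrap animals from each for an approximate interval. The numerator can be zero or negative, which rules out logarithms.

An individual brain's B is unknown and may exceed the mean. Substitute the highest control count to obtain the stress test, (L − Bmax)/D. When L ≤ Bmax, retain the brain and describe its local labelling as indistinguishable from background.

For a type with count C, the least favourable assumption is that all background belongs to it. Provided L exceeds Bmax, its share becomes (C − Bmax)/(L − Bmax).

Present raw, control and corrected values, and keep only conclusions that survive. Lacking controls, L/D is merely an upper estimate and cannot establish local dominance. Even with them, Bmax is no strict ceiling, individual inputs remain unidentified, and the result describes a partial, possibly biased sample of connections.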